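At a glance, an inhibitor that barely beats its inactive analogue seems nonspecific. Yet CLR03, the control for the compound CLR01, reduces fibroblast viability in serum-free medium at doses where CLR01 doesn't, for unknown reasons. The control signal falls, and real inhibition looks feeble.

My other reading was on RNA splicing. Test sequences are judged against a supposedly neutral insert, which may contain a motif that suppresses a splice site. True suppressors then appear to do nothing. In both cases the yardstick has moved the same way as the thing measured.

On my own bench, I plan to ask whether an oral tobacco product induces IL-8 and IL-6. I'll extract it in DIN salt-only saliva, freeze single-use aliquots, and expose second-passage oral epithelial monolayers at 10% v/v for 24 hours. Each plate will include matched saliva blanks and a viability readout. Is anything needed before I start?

I too am trusting a single comparator, whose own effect would vanish into the baseline. The blank is my analogue or insert, and the extract my inhibitor or suppressor. If the blank induces cytokines, I could understate the tobacco's effect. The CLR03 remedy, titrating viability, won't transfer, because cells can be alive and inflamed.

Indeed, 5–20% saliva without any protein can leave these monolayers fully viable while IL-8 climbs with dose, to around 15-fold. This is unexplained and thinly documented. IL-6 can rise with this recipe but fall with complete saliva, and 3D tissues show no consistent IL-8 increase, so recipe, percentage and model make one decision.

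I'll measure both cytokines in 1–20% blanks against medium, and use the highest percentage at which both stay within preset limits. Otherwise I'll extract in medium or qualify a tissue model.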